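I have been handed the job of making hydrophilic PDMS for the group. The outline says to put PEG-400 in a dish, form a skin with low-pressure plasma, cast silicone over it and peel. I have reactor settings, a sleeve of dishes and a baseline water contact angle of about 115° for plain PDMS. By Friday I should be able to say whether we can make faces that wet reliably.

The outline doesn't say how much PEG to use. I am tempted just to cover the bottom, since plasma only touches the surface. But that skin must then carry silicone. It wrinkles by tens of micrometres, with troughs dipping perhaps 20–50 μm. If they land on the floor, it has support. Over liquid deeper than about 50 μm, it probably tears and sinks, leaving me plain PDMS.

So I need 20–30 μm. Even a millilitre in a 9 cm dish is about sixfold too much. The practical way to get so little spread evenly is to add plenty and let most run off.

I'll first make the empty dish wettable with Ar/O2 plasma and take its weight. Next I'll pour in about 0.1 g/cm², prop it mouth down at about 35°, and leave it under vacuum for an hour to drain and degas.

Then I'll weigh it again. The gain m in grams gives depth in micrometres as 10,000 × m/(1.123 × A), where A is the floor area in cm². I want 2.2–3.4 mg/cm², remembering that anything clinging to the wall counts on the balance too. That weight will decide my draining time.

Only then will I form the skin. Ar/O2 tends to be patchy, so I'll use argon, about 200 nm of ethylene plasma polymer, and argon again. I should see an unbroken matte surface. Clear areas mean the next dish drains longer.

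After casting, curing, peeling and rinsing, I'll look for angles of 0–20° at several places and PEG bands around 2860 and 3100–3650 cm⁻¹. If I get the baseline angle, depth is my first suspect.

The support explanation is unproven, and the numbers may shift with our equipment, so I'll try a few weighed depths before promising anything.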